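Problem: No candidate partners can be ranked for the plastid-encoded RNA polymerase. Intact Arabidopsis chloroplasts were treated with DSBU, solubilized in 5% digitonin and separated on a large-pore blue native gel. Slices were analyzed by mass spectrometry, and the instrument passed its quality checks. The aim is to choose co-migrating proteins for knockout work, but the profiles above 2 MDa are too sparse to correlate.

Likely cause: The assemblies never left the pellet. DSBU makes chloroplasts largely resistant to digitonin, and changing to dodecyl maltoside mainly releases material below 2 MDa.

Remedy: Repeat the preparation with SDS, which covalently joined assemblies can withstand.

1. Treat chloroplasts (0.3 µg chlorophyll/µL) with 1 mM DSBU in 10% final DMSO for two hours at room temperature.
2. Mix 1:1 with 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA.
3. Wait 20 minutes, then centrifuge for two minutes at 20,000 × g.
4. Load 20 µg chlorophyll equivalents on a large-pore gradient gel. Omit all Coomassie and put 0.1% SDS in the cathode buffer.
5. Ramp to 100 V over 45 minutes, then to 460 V over 18 hours.

Before ranking: Validation is limited, so confirm that polymerase subunits cluster and that their high-mass signal requires DSBU. Search the whole lane, because the polymerase can appear at several times its usual mass. Favor candidates with interprotein cross-links, although missing links exclude nothing.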